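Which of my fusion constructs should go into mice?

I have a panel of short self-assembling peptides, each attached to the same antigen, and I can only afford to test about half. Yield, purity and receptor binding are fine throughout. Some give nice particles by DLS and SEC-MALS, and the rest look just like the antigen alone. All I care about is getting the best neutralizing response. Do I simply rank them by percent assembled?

No, because that could throw away your best immunogen. A peptide fusion can read as monomer on both instruments and still clearly outperform unfused antigen in animals. Require particles only if the product must be one or the epitopes depend on oligomerization.

Two other measurements may help. Run equimolar fusion and unfused antigen over immobilized receptor by SPR, about six times each, and compare fifteen-minute dissociation curves as log fraction remaining against time. Even slight slowing is encouraging if it exceeds replicate scatter. If you have spare mice, put comparably labeled fusion and unfused antigen into opposite footpads and image the popliteal nodes for at least 72 hours. Don't stop at one day, since a fusion can trail early and lead later.

Both hints rest on thin evidence, so use neither to exclude anything. Pick a diverse set of peptides known to assemble, deliberately including some of your apparent monomers. Immunize against the identical unfused domain at matched dose and adjuvant, measure neutralization plus antigen and scaffold titers, and see whether any screen tracked the outcome.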